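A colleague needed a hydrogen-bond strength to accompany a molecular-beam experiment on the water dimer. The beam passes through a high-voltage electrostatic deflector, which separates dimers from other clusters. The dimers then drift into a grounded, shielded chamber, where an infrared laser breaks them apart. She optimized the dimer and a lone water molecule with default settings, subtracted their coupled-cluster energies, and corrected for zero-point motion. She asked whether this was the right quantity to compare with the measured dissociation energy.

It is the right quantity. The deflector deserves a moment's thought, because a field changes the analysis when it acts on the molecules whose binding is being assessed. At strengths approaching a volt per ångström, it appreciably stabilizes the separate monomers, so their energies must be computed in that same field. It can also strengthen a hydrogen bond while leaving the contact length almost unchanged.

Here the dimers break apart inside a grounded, shielded chamber. The polarization induced by the deflector vanishes when they leave it, and both the dimer and its fragments are in zero field. The ordinary calculation applies, and it should be completed as follows.

1. Optimize the lowest-energy dimer conformer and the monomer at one level, such as CCSD/aug-cc-pVTZ, with no applied field.

2. Compute harmonic frequencies for both, and confirm that none is imaginary.

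3. Obtain CCSD(T) energies with triple- and quadruple-zeta basis sets. Extrapolate each correlation energy as (64E₄ − 27E₃)/37, where E₃ and E₄ are the triple- and quadruple-zeta values, and add a well-converged Hartree–Fock energy.

4. Calculate the well depth as Dₑ = 2E_water − E_dimer. A positive value means that the pair is bound.

5. Calculate D₀ = Dₑ − (ZPE_dimer − 2ZPE_water), where each zero-point energy is half the sum of the vibrational wavenumbers, converted to the same units as Dₑ. This step matters most for the comparison, since it removes roughly a third or more of the well depth. State that the harmonic treatment is approximate.

6. Report the H···O distance and the donor O–H red shift relative to free water as the usual descriptions of the bond.

Her default monomer is the correct reference, and she has no need for a scan over field strengths. She can go ahead and compare D₀ with the measurement.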